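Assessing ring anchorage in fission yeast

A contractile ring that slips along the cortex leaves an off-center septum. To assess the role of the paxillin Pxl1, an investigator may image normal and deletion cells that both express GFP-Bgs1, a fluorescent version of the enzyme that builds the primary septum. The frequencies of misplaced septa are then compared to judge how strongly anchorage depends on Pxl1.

This comparison probably underestimates that dependence, because GFP-Bgs1 partially relieves the mutant's sliding and septation defects. Normal septa are already central, so the shared tag narrows the gap. Score both genotypes with and without the fusion using Calcofluor White, and take the effect size from the untagged pair. The change in the gap measures the tag's influence, which is worth checking because the evidence covers only one construct. If only tagged data exist, name the background and avoid calling Pxl1's role minor. The fusion reportedly helps an rng2 mutant too, so other ring mutants deserve the same check.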